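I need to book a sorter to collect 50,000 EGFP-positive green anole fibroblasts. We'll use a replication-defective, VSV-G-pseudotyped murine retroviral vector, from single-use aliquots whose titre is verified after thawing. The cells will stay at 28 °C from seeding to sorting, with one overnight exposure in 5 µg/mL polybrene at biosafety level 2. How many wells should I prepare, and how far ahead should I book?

Best answer: Loss of titre in the freezer is the familiar threat to such estimates, but your post-thaw check covers it.

The schedule does assume that a tool from a warmer species will work at the recipient's temperature. If it works slowly or incompletely there, every later yield shrinks. Mammalian vectors deliver poorly to sea turtle fibroblasts at 26 °C, probably because of their enzymes' temperature requirements. Anoles may be similar, leaving you short on sorting day despite a good titre.

Settle the infection temperature as a variable of its own before booking. Turtle cells tolerate a night at 37 °C and transduce better, but yours need testing. Compare 28, 30 and 37 °C for sixteen hours in replicate wells at a fixed dose from one batch, each with vector-free controls with and without polybrene. Return them to 28 °C in fresh medium, and count on days three and seven. Pick the condition with the most healthy, dividing green cells, divide 50,000 by its yield per well, add a margin for sorting losses, and book for a week after infecting that way.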